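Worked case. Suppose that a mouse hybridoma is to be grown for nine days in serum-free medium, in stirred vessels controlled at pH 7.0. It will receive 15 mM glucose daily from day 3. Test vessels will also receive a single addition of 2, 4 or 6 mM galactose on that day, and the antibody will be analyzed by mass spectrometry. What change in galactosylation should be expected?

Acidification can disturb glycosylation, but these vessels have pH control. More telling is the imbalance between the substance under test and a similar one supplied routinely. When cells have plenty of one building material, a trace of an alternative may leave little mark on the product, perhaps because the two compete for use.

Six feeds deliver 90 mM glucose, fifteen times the largest galactose dose. Little or no change would therefore be unsurprising, and could be misread as proof that this hybridoma cannot respond to galactose.

That forecast is tentative, since it comes from CHO cultures, where laboratories' findings vary. There, a precursor can appear inert when added above a full glucose ration, yet shift glycans when substituted for much of it. The contributions of proportion, amount and timing have not been separated.

To check the hybridoma, keep each daily feed at 15 mM total sugar and make galactose 10, 21, 42 or 83% of it by moles. The 42% feed contains 6.3 mM galactose and 8.7 mM glucose. Include glucose-only controls, follow viability and titer, and reduce the fraction if glucose is exhausted. Reject galactose only if this series also fails.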